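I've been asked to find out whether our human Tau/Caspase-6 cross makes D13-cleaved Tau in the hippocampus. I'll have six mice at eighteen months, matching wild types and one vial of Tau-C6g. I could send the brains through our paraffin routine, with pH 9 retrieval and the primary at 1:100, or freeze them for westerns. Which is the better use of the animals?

The slides appeal to me, but they would ask me to infer what a molecule is from where an antibody sticks. Binding to the wrong molecule can be just as cellular and reproducible as binding to the right one, so no amount of looking would tell me which I had.

In my case, brown neurons would become a claim of cleavage, quite possibly a false one. Under this routine Tau-C6g also labels wild-type brain, whose Tau doesn't carry the epitope. Whatever it sees there is unidentified, and might be all that it sees in the cross.

So I'll freeze the tissue for denaturing blots. My standard will be about 200 ng of recombinant human Tau, digested with 330 ng of active Caspase-6 at 37°C for one and four hours. I'll accept a Tau-sized band only if the wild-type and undigested lanes lack it.

I also need to test the opposite error, since this antibody can recognise the recombinant product and still miss cut Tau from brain. I'll heat some transgenic lysate at 95°C for five minutes, spin it, acetone-precipitate the supernatant and digest 100 µg in caspase buffer. If my mice show no band, I'll write "inconclusive", particularly if that control is blank too.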